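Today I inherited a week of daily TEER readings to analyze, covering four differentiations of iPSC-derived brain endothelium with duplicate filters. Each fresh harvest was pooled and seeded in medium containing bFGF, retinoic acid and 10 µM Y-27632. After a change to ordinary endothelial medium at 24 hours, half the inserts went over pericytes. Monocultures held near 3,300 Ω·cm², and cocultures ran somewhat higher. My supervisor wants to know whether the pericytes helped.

I would worry about a false benefit if these cells had been replated without ROCK inhibitor, since that can halve the control's TEER and leave pericytes a deficit to repair. But every filter had Y-27632 for its first day, and the monocultures stayed high. The ordinary comparison is sound.

I'll average the duplicates, compare coculture and monoculture peaks within each differentiation, and report the mean paired difference with its confidence interval, using n = 4. I'll also plot the time courses. A consistent gain can be read as additional paracellular tightening.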